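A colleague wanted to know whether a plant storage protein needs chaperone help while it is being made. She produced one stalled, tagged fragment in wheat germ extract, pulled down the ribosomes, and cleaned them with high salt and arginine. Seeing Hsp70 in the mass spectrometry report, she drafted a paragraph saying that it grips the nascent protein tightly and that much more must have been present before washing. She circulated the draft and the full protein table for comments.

The draft could credit the storage protein with Hsp70 that was never bound to it, overstating chain binding by as much as the whole signal. A wash this harsh can pull off the 40S subunit, and ribosomal segments left without their partners may resemble unfolded substrates. That explanation rests on narrow evidence from human ribosomes, so she needs to check it in wheat.

Her existing table is the place to start. After dividing each iBAQ abundance by the average for 60S proteins, she should find the fragment near one. Scarce 40S proteins, together with the free-60S binder eIF6, would show that the interface is exposed.

She should then prepare shorter and longer fragments identically and, most importantly, locate Hsp70 by crosslinking mass spectrometry in low-salt buffer without arginine. The search must cover the ribosome, associated factors and the fragment. A lack of Hsp70 links to the fragment is informative only if the fragment links elsewhere.

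Direct links and occupancy that shifts with length would support engagement. If occupancy stays level and every partner is ribosomal, she should write "probable ribosome-associated background" and leave the biological question open.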